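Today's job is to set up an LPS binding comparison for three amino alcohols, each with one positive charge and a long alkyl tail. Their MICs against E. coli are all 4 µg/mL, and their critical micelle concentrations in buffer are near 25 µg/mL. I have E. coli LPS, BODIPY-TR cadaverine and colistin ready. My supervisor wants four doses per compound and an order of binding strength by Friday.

I will start at 0.5, 1, 2 and 4 µg/mL, since displacement can be substantial well below the MIC. Dosing up to 20 looks safe, but fluorescence can decline from roughly twice the MIC, even below the critical micelle concentration. Micelles formed together with LPS may quench the freed dye, although that is unproven and the turning point may vary. I will locate it with an LPS-containing pilot reaching 16 µg/mL. Falling points get reported but not fitted, and I will rank at matched molar concentrations where every curve climbs.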